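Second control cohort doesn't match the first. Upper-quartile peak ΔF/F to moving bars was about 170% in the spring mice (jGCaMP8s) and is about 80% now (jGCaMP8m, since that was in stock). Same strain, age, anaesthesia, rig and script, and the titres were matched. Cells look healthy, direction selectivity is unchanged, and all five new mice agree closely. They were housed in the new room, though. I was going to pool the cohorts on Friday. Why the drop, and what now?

The switch of indicator is the likeliest cause. jGCaMP8m gives smaller responses per spike and decays faster than 8s, so it builds up less signal during a bar sweep. Roughly half the 8s peak is what I'd expect, though the ratio depends on stimulus and frame rate. Healthy cells and unchanged selectivity fit that, and give little reason to blame the room.

1. Check that transients decay faster in the new cohort, and that expression times matched.
2. On Friday, keep amplitudes and responsive fractions separate. Pool direction selectivity only with cohort as a factor, after checking that the response threshold doesn't bias which cells count. Test responses statistically, since a fixed ΔF/F cutoff penalises 8m.
3. Compare each experimental group with controls carrying the same indicator, without rescaling.

If you need matched amplitudes, order 8s and inject two or three mice from the new room first. A return to about 170% would also clear the housing.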